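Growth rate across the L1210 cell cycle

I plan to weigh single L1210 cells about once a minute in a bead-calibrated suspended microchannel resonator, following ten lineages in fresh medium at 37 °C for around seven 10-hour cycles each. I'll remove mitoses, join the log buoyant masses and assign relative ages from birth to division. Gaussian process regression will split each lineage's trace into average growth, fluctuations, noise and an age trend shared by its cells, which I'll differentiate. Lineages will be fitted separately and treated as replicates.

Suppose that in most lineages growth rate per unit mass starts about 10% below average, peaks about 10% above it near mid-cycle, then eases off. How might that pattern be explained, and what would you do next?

If this pattern proved wrong despite good bead calibration and agreement between lineages, I would look for a step they all share that beads never test. The decomposition is the obvious one, since the same assumptions could bias every fit alike.

How much would it have to invent? Mean specific growth is about 0.07 per hour, so this swing bends log mass away from a straight line by roughly 1%. That is well within a resonator's reach with 600 readings per cycle. A smooth prior has no particular reason to put a peak at mid-cycle and usually flattens real features. Random fluctuations could leak into a trend estimated from seven cycles, but they would peak at different ages in separately fitted lineages.

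The joins are my other suspect, because they always occur at the same age. An offset there, or forced smoothness across the missing mitosis, could distort the slope at both ends. I would therefore trust the exact birth value least, but a local error is unlikely to produce a rise and fall spanning hours. Plotting simple slopes from unjoined cycles against age would check both concerns, and I expect the hump to remain.

I would read this as real, modest departure from exponential growth. Newborn cells may need time to restore biosynthetic capacity after mitosis, reach their highest output per unit mass around S phase, and then slow proportionally as they prepare to divide, even while absolute mass gain rises. Alternatively, efficiency might peak at an intermediate size.

To separate these explanations, I would first ask whether cells born large and small peak at the same mass or the same age. I would then add a cell cycle reporter and block cytokinesis to obtain larger cells that keep cycling. A hump repeating each cycle despite increasing size would point to cell cycle control.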